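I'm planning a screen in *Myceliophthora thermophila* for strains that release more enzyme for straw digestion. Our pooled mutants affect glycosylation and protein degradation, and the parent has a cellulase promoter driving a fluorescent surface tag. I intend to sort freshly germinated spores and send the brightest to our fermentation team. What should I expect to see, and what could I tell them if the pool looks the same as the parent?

Be prepared for an overlap that says little about your best producers. In *Trichoderma reesei* with this sort of reporter, such a library can look parental as germlings despite containing hypersecretors. Whether your species does the same is unknown, so plan to sample both early and during production.

Grow the pool and a marker-matched parent on glucose, then move them to 2% microcrystalline cellulose, using 72 hours as a starting point. Digest the mycelium in osmotically stabilized buffer, filter, and check that the protoplasts still fluoresce. In *Trichoderma* they can, and a brighter subpopulation can appear. If you see one, sort it singly into glucose minimal medium with 1 M sorbitol. Allow roughly an extra week, and collect threefold excess, since losses can reach about two-thirds.

Some bright clones may be ordinary producers, and an advantage over random picking is unproven. Test about 20 bright and 20 random clones in flasks against the matched parent. If nothing separates, try a later harvest and then random clones. Send the fermentation team only strains whose secretion you have confirmed.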